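Can an analyst's setting turn up disguised as a result? In brain imaging, one must choose how many networks describe a scan. With few, the connections come out denser and vary more between people, probably because unrelated signals are squeezed together. More generally, estimates stretch to accommodate whatever the analyst has wrongly held constant.

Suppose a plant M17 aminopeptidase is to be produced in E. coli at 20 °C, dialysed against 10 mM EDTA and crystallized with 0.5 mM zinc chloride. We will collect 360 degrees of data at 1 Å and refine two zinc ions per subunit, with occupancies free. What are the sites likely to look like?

The label "zinc" is held constant here, as the network count was, and occupancy does the stretching. The sites will probably look like zinc even if they contain manganese, whose smaller electron count just brings occupancy down to about 0.8. That invites a false report of slightly depleted zinc. Imagers can compare alternative fits by prediction, but these two metals fit so similarly that element-specific data are needed.

Manganese from E. coli can persist at both M17 sites through chelation and zinc-only crystallization, and shows a strong anomalous peak at this wavelength. Decide the element before final refinement. Look for the manganese and zinc fluorescence lines, at 5.90 and 8.64 keV, remembering that mother liquor contributes. Then compare anomalous maps from one crystal at 0.98 and 1.305 Å. Crossing the zinc edge cuts zinc's signal by about four-fifths, but increases manganese's.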